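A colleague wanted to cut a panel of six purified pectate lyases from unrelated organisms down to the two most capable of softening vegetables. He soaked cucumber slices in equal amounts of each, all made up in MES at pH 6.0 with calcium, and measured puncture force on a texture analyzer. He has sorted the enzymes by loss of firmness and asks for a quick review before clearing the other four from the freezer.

This shortlist could discard the strongest softener, because an enzyme that prefers pH 4 or 9 may barely work at 6.0. Keep all six. Assay each on polygalacturonate at 235 nm across pH 3.8 to 10, and dialyze it into phosphate-free buffer at its peak. Repeat the punctures with equal protein and calcium, comparing each enzyme with slices soaked in its own dialysate, since pH alone can alter firmness. Rank by that difference and state the pH. Tissue evidence for this effect is sparse, so rerun the MES condition too.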